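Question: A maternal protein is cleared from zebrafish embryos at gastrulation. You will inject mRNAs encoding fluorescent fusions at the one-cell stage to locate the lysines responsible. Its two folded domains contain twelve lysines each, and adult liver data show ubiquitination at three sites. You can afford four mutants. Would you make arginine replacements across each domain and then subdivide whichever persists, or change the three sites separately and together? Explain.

Model answer: The first strategy discards candidates in batches. That is sound only if an effective change still shows when surrounded by other changes. Wherever alterations interact, a batch can score negative with an effective member inside it.

Here each batch is twelve substitutions in one fold. Eleven might compromise the protein enough to remove it by another route, obscuring protection from the twelfth. Both domains could then appear irrelevant. Whether this happens in the fish protein is unknown, and instability is only one possible explanation.

The second strategy is better. In a plant linker histone, a block mutant can be lost at the normal time even though one constituent substitution is stabilizing, so a negative block cannot exclude its domain. Use the liver evidence to build the three singles and the triple. Inject equal amounts of mRNA and compare fluorescence with wild type well before gastrulation, treating the disappearance of a dim mutant as uninformative. Then score retention in stage-matched embryos, and keep both domains under consideration if all four fail.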